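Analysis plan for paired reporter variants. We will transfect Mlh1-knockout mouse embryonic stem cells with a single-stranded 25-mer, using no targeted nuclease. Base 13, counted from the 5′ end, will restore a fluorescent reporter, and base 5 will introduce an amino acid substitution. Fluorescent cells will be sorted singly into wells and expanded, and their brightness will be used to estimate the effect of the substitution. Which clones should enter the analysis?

The usual approach accepts every fluorescent clone, perhaps after capping the oligo's end, but most would probably lack the substitution. In such cells the oligo is cut internally, 3′ of base 5, so caps do not help. Phosphorothioates at linkages 5–6, 6–7 and 7–8, with a locked nucleic acid at base 13, can raise retention from roughly 10% to 90%. Since our reporter may respond differently, we will compare oligos with and without those linkages, recording yield and sequencing about 20 clones each. Only clones confirmed to carry both changes will enter the analysis.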